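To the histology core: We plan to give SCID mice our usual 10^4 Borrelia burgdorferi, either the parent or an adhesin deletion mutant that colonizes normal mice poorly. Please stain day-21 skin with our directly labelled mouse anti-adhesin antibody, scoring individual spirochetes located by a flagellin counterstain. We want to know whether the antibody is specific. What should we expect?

Reply: Background from an anti-mouse secondary won't arise, since your antibody carries its own label.

You are comparing a weakened strain with its parent under forgiving conditions, where a large defect can leave the outcome unchanged. Worms with poor transmitter release similarly reach normal muscle calcium peaks, probably because their muscles grow more excitable. Your mutant may well match its parent's burden, probably as both near a ceiling, and that would mislead anyone asking what the gene does.

You, however, are scoring the label on each bacterium, and catching up cannot restore a deleted protein. Keep the usual dose and image both groups with identical settings. If the antibody is specific and the adhesin is expressed in skin, expect labelled parent cells and unlabelled mutant cells.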